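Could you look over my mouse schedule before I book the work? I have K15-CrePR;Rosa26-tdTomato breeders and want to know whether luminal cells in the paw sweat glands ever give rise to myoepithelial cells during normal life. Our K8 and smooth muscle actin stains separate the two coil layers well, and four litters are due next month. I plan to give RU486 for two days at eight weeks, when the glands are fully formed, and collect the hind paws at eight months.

Move the RU486 to postnatal days 5 through 9 (P5–P9), while the glands are forming, and keep your eight-month endpoint.

The K15 promoter appears to lose selectivity as sweat glands mature. Early induction can mark luminal cells alone, but adult induction also marks myoepithelial cells, even with a two-day pulse. Those cells cycle slowly and persist for months. On your schedule, you would probably find red myoepithelial cells whether or not any luminal cell had produced one.

1. Pilot a dose suitable for pups, then give it daily from P5 through P9. Give vehicle to separately housed litters.
2. Induce a small adult group with the same reporter. You should see label in both layers. This check matters because results are mixed between labs, dose or reporter differences may contribute to the apparent age effect, and tdTomato can reveal recombination that LacZ misses.
3. Collect baseline paws from some induced and vehicle pups at P22. Stain for K8 and smooth muscle actin, and take confocal stacks.
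4. For each mouse, divide labeled myoepithelial cells by all labeled coil cells. Proceed if this fraction is near zero and luminal labeling clearly exceeds that in vehicle controls. Otherwise, try a lower dose within P5–P9 or validate another luminal driver. Avoid shifting the dosing later, since the transition between P9 and P21 is unmapped.
5. Let the remaining littermates reach eight months with no further RU486. Collect them alongside age-matched vehicle controls, which reveal leaky recombination accumulated in adulthood.
6. Repeat the staining and counts, scoring coil, duct and epidermis separately, and compare them with the baseline.

Consider a luminal origin for myoepithelial cells only if their labeling at eight months exceeds what the starting contamination and leak together could explain.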